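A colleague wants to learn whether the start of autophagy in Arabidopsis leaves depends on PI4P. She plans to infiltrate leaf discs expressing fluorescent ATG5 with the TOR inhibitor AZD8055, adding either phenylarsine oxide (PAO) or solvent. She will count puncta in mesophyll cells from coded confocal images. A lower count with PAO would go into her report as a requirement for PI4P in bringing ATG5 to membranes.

The counting is sound, but the proposed conclusion needs a membrane fraction from matching discs. In nutrient-starved Arabidopsis roots, PAO makes tagged ATG5 look cytosolic even as more of it collects in the crude membrane pellet. Leaves under TOR inhibition may or may not behave that way, and her images cannot tell her which.

She should prepare discs with and without AZD8055, each with and without PAO, and harvest them at the imaging time. Each lysate should be cleared by two 15-minute spins at 1,600 × g. After reserving an input sample, she should bring half of the remainder to 1% Triton X-100 and centrifuge both halves for 20 minutes at 137,000 × g. Input, supernatant and pellet are then probed for ATG5, the membrane marker PIP2;7 and the soluble marker UGPase. The detergent comparison counts only if PIP2;7 is released.

ATG8 lipidation needs its own blot. A 13% gel containing 6 M urea resolves the lipidated form in the pellet, and atg5 null material shows which band it is. Starved roots are sampled at about 30 minutes because the band is later degraded, so a short time course would help her choose a time for leaves.

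Should ATG5 persist in the pellet with PAO, she can call it membrane-associated if the signal depends on AZD8055 and is solubilised by Triton, although she cannot say which membrane holds it. Signal that resists detergent, or appears just as strongly without induction, should not be credited as recruitment.

I recommend approving the plan with these additions. If puncta and pelleted ATG5 decline together while total ATG5 holds, she should report impaired recruitment or retention. If they diverge, she should report both and the lipidation data without naming the blocked step.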